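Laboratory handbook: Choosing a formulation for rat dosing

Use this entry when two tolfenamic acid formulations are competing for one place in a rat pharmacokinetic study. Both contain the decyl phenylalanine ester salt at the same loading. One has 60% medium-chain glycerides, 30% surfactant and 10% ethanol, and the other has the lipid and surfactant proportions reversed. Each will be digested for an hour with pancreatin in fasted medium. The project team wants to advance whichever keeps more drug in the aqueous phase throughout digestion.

The usual comparison uses starting and final concentrations, which can make these candidates look equally good. In the lipid-rich blend near saturation, this salt moves into dense oil and some precipitate within minutes of enzyme addition, yet is mostly aqueous again at an hour. In the surfactant-rich blend, aqueous drug falls only slightly.

1. Sample replicate digestions just before enzyme and at 5, 15 and 60 minutes. The early samples matter most, because they can separate the candidates.
2. Inhibit lipase immediately, so that digestion does not continue in the tube.
3. Spin everything identically, for example at 9,800 g for 15 minutes at 37 °C, so that samples are comparable.
4. Assay the aqueous layer without touching the oil above the pellet, which carries drug.
5. Correct for dilution, then look for an early value clearly below both ends. This marks a trough.

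The trough is known in vitro and is not established in the living gut. Advance the candidate that holds up best across all four times, and let the rat study measure exposure.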